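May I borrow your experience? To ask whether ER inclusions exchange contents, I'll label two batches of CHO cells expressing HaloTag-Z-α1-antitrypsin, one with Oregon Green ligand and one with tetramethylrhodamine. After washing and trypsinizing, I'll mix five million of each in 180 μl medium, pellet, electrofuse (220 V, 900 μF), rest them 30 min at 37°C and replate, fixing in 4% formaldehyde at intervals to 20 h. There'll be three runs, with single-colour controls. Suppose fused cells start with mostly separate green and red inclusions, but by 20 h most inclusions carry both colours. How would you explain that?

Let's ask what else each step could do. The pulse might fuse inclusions as well as cells, but a pulse this long acts mainly on the plasma membrane, and direct fusion should show up early. We start with mostly separate colours, which argues against it.

Next, the ligands bind covalently, so they won't hop between proteins. Leftover free ligand could label newly made HaloTag, but washing, trypsinizing and replating should leave little. We can check in the same dishes, where unfused cells should remain one colour.

Trypsin and pelleting shouldn't mix ER contents, and both precede our earliest sample. Formaldehyde is the same at every time point, and our single-colour controls cover bleed-through. None of these readily gives us a gradual rise in double labelling.

So we'd conclude that the inclusions exchange Z-antitrypsin over hours, and are not permanently sealed deposits. The route remains open: vesicular transport, tubular ER connections or occasional merging of inclusions could each produce this, and the moving protein could be soluble rather than polymeric. Live imaging, with and without a block on ER export, would help us separate those routes.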